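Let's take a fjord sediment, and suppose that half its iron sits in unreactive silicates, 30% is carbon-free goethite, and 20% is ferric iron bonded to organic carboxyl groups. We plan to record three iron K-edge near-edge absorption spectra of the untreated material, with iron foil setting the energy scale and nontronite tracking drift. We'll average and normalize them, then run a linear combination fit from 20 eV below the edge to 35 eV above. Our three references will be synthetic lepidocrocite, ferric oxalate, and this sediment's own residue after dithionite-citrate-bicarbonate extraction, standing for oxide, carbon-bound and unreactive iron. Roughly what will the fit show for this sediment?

Iron in the untreated sediment keeps its original neighbours until it reaches the beam. There, carboxyl-bound iron can be photoreduced as the minutes pass, as can the light-sensitive oxalate reference. Substantial damage would normally show as an edge moving to lower energy, so the three scans should be compared before averaging.

Iron in the residue has also met dithionite, which can reduce structural ferric iron in clays. An overly ferrous reference would understate the unreactive share. This matters most for smectite-rich material, whereas the chlorite, mica and amphibole typical of fjords should change much less.

Iron in goethite has no exact reference, but it sits among six oxygen and hydroxyl ligands with iron neighbours beyond, much as in lepidocrocite. Their spectra differ in detail, yet lepidocrocite should remain a closer match than oxalate. Even assigning a fifth of the goethite to oxalate would raise the carbon-bound share only from 20% to 26%. Doubling that share would require misassigning two thirds.

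The fit should therefore show roughly 50% residue, 30% lepidocrocite and 20% ferric oxalate, with a rough uncertainty of five to ten percentage points, mainly between the last two. The lepidocrocite share represents the goethite.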